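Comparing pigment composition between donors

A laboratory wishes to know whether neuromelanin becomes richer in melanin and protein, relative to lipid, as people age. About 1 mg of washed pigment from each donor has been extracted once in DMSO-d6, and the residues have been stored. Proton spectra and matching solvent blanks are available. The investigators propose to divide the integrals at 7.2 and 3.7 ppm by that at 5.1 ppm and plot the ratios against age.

Each spectrum comes from a first extract. Because a milligram of pigment releases only about 50 µg, loosely bound traces contribute conspicuous peaks that solvent blanks miss. The proposed ratios could therefore follow washing efficiency instead of age. Establish which signals belong to the pigment before integrating.

1. Re-extract each stored residue two or three times. Use 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring per round, then centrifuge and collect the clear supernatant. Omit sonication, which is unneeded and untested.
2. Record all extracts alike, using WATERGATE, 1.5 Hz line broadening and approximately 8,000 scans at 400 MHz, adjusted for adequate signal at 5.1 ppm.
3. Compare successive spectra. This is the decisive test. Dolichol persists at 1.6, 2.0 and 5.1 ppm, whereas the 7.2 ppm peak and probable protein peaks at 3.7, 4.6 and 5.5 ppm are lost.
4. Acquire water-suppressed DOSY, initially with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Question signals diffusing faster than that at 5.1 ppm, watching 6.5, 8.2 and 8.5 ppm especially.
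5. Confirm dolichol through COSY and HSQC correlations from 5.1 ppm to 2.0 ppm and to carbon near 125 ppm. Treat the saturated chains at 0.85 and 1.2 ppm separately.
6. Estimate size from the diffusion coefficient D using r = kT/(6πηD) and M = (4/3)πr³ρN, with Boltzmann's constant k, absolute temperature T, viscosity η (2.2 mPa·s at 25 °C), assumed density ρ (1 g/cm³) and Avogadro's number N. Expect about 1.4–52 kDa for spheres. Neither size nor persistence proves that dolichol is covalently bound.

Both proposed ratios should be abandoned, since their numerators wash out. The proton-poor melanin cannot be quantified from these spectra, although persistent lipids can be compared. The solubility estimate rests on one brain region, and extracts may differ from the solid, so check residues by high-resolution magic-angle spinning NMR where quantities allow.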